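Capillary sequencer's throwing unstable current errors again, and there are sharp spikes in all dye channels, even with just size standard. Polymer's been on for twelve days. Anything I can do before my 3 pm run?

Yes, your best bet is a bubble in the polymer path, which would explain both the unstable current and the spikes in every colour. Twelve-day-old polymer may be contributing, so I'd change it and purge the bubbles together. Allow about 90 minutes, including a test injection.

- Take out fresh, in-date polymer now and let it reach room temperature for about 30 minutes, with the cap loosened if it's a bottle. Cold polymer releases gas as it warms. Don't shake it or use it if crystals remain.

- Meanwhile, inspect the pump channels, tubing and array port with a torch. Wet fittings or dried polymer mark a leak that can let air in, so clean and reseat them finger-tight.

- Install the polymer, run the bubble removal wizard until the channels are clear, and refill the array. If you see deposits and have an extra half hour or so, run the water wash first, since particles also cause spikes.

- Replace the anode and cathode buffers, check the fill levels, and fit clean, dry septa. Low or exhausted buffer is the next likeliest cause.

- Dry any moisture around the reservoirs and electrodes, which can cause arcing. If you hear snapping or see scorch marks, stop and call service, because further runs can damage the block.

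Then inject size standard in fresh formamide, with the plate spun down and liquid in every well being injected. Watch the current trace against a previous good run. If it's steady and the peaks are clean, go ahead at 3.

If spikes persist in the same one or two capillaries, refill once more, then load around them provided the current is stable. If all capillaries are affected or the current still wanders, keep your plate sealed, cold and dark, and borrow another instrument or postpone.

Since this keeps happening, look for bubbles again tomorrow morning. Their return in the same spot suggests a leaking fitting or pump seal that needs attention.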